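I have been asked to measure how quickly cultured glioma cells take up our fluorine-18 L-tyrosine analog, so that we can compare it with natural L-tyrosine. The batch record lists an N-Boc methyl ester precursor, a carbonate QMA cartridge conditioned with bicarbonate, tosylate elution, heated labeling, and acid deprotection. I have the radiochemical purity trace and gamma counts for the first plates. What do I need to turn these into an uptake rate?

Normally I would fit counts against time, but that assumes pure L tracer, and this batch is probably nearly racemic. Tosylate scarcely protects a Boc methyl ester, and bicarbonate leaves the eluate more basic than water rinsing does. The strongest fix appears to be an N-trityl tert-butyl precursor, which can hold its configuration even with hydroxide. Boc with tert-butyl is second best. I will request trityl and a water-only rinse. Since the evidence is limited, I will compare precursor and product by chiral HPLC, using enantiomeric excess = 100 × (S − R)/(S + R), before fitting anything.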